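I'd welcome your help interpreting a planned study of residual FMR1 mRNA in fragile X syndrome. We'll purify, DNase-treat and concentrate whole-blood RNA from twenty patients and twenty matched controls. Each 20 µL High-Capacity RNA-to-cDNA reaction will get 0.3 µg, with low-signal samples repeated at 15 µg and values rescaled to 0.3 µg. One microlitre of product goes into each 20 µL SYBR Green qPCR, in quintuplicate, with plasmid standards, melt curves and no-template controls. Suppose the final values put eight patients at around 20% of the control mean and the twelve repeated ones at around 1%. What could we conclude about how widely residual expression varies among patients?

You could not conclude that residual expression spans twentyfold, or that patients fall into two groups. The 1% values are probably substantial underestimates caused by overloading the reverse transcription.

Rescaling assumes that cDNA yield rises in proportion to RNA input. That is usually reasonable within the kit's range, which extends to about 2 µg per 20 µL reaction. Your repeats use 15 µg, fifty times the standard input and about 7.5 times that limit. Enzyme and primers become limiting, and any inhibitors concentrated with the blood RNA would reduce the yield further, yet you would still divide by fifty.

As a rough illustration, if the reaction converted only 2 µg worth of RNA, a patient truly at 7.5% of the control mean would be reported at 1%. The actual loss could be smaller or larger, so you cannot apply this as a correction. It also falls only on the twelve repeated samples, while the controls and the other eight patients remain within range, which stretches the gap between them.

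Your controls would miss this. Plasmid standards bypass reverse transcription, melt curves and no-template wells check specificity and contamination, and quintuplicates measure the same biased cDNA five times.

The twelve were selected for low initial signal, so they may well express less than the other eight, and real variation is plausible given mosaicism in methylation and repeat size. Their original 0.3 µg results are the better evidence for that, reported as upper bounds wherever they fall below the quantification limit.

To measure the spread, rerun patients and controls at one input of about 1 to 2 µg, and confirm proportionality with an RNA dilution series taken through reverse transcription. If you need more sensitivity, enrich poly(A) RNA from all samples alike.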